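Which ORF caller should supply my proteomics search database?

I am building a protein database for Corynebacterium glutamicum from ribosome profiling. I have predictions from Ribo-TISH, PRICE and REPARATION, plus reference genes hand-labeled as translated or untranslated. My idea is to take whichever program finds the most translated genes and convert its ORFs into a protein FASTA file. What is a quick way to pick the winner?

A quick count of overlaps or shared stops could pick a winner that fills your database with truncated proteins. Ribo-TISH and PRICE often call short fragments inside bacterial genes, and even a tiny in-frame fragment has its gene's stop. Apparent sensitivity can be around ten times too high, while peptides from the omitted parts would be missing from your database.

Score the programs this way before choosing.

1. Put the coding coordinates of your labels and each program's predictions into BED files with strands.

2. Require 70% reciprocal overlap, which is the step that matters most:

   `bedtools intersect -u -s -f 0.7 -r -a positives.bed -b orfs.bed | wc -l`

   The `-f 0.7` option excludes calls covering too little of a gene, and `-r` excludes calls that are far too long. The `-s` option enforces the same strand, and `-u` counts a gene only once. Divide by the number of translated genes for your primary sensitivity.

3. Rerun at `-f 0.01` and `-f 0.9`, and report all three scores. The former asks whether anything was called there, and the latter asks for nearly the right length. Flat scores are reassuring. If they collapse, open the loose-only matches in a genome browser and look for nested pieces or overlapping neighbors.

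4. Since you will translate these ORFs, frame matters. Replace `-u` with `-wa -wb` and drop `wc -l` to list the matching pairs. Keep pairs that also share a stop, then count distinct genes. Both files must agree on whether coordinates include the stop codon.

5. Apply the same matching rule to your untranslated genes. Specificity is the fraction left unmatched, and it can be poor even in a very sensitive caller. Leave predictions outside labeled genes unscored, since their status is unknown.

Choose a program with good sensitivity at 70% and acceptable specificity. That cutoff is only a convention, and evidence on the size of the inflation is limited, so rely on your own threshold comparison. Confirming exact starts or real internal ORFs takes further evidence, such as initiation-site profiling.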